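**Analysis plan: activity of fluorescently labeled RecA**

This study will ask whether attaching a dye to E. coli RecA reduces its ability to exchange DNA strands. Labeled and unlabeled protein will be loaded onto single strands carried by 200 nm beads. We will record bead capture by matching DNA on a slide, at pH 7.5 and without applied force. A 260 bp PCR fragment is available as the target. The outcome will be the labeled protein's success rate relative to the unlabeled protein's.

We will replace the fragment, because short blunt targets barely react under these conditions and both proteins could appear inactive. A 260-nucleotide anchored strand, fully complementary to the invader, will be annealed to a central 190-nucleotide partner and gel-purified, leaving 35 unpaired nucleotides at each end.

We will compare wash-resistant tethers per encounter longer than 200 ms, counting only those with full-duplex motion as products. Supporting evidence is limited, so a pilot will check for roughly 10–20% stable tethering with unlabeled RecA and little without protein.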